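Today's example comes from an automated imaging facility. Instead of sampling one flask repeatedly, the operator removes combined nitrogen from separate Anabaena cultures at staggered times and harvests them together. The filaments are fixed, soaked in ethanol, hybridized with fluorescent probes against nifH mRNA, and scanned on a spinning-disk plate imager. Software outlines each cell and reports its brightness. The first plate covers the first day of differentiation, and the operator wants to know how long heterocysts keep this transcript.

A quick reading of that plate could report the moment probes stop getting in as the moment the transcript disappears. Ethanol-treated heterocysts can label well until about 20 hours, go blank around 24, and label again by about 48. The new envelope probably resists permeabilization and then loosens with age. Changing the microscope cannot help with that.

So your most important change is to start some cultures a day earlier. Fill the plate with ages of 8 to 20, 24 and 48 hours, plus a few in between, since nobody can tell you exactly when labeling resumes.

Next, never let the software assign age from probe brightness. Reduced pigment identifies a proheterocyst, and reduced pigment with a thick brightfield envelope identifies a mature heterocyst. Otherwise you may count every late positive as a newly differentiating cell. Export the fraction labeled for each class and time.

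At the bench, cover at least 1,000 bases of this abundant transcript with 40 to 48 TAMRA probes, each 20 nucleotides long. Fix with formaldehyde, then give 70% ethanol for an hour at room temperature, three to five hours at 4°C, and another hour at room temperature. Excite at 561 nm, with filters near 565–580 nm for probe and 660–700 nm for pigment.

For vegetative cells, subtract k times pigment from the probe reading, where k is the probe-to-pigment ratio in unprobed cells. That ratio wanders in heterocysts, so compare them with unprobed heterocysts of the same stage, and regard brightness as semiquantitative.

Reserve wells for a mutant lacking the probed region and for a ribosomal RNA probe, which tests entry. Measure extracted nifH RNA before calling any blank a shutdown. Finally, remember that these timings rest on one strain and protocol, and that the cells which recover may be only an aging subset. Your plate must establish its own window.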